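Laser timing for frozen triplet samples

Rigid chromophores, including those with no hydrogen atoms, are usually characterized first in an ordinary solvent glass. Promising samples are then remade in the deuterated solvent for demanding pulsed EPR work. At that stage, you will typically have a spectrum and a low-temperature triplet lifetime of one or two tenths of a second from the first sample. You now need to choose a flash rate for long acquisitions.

The lifetime you hold arose from decay through both the molecule and its frozen surroundings. When these total only several per second, deuterating the solvent can remove a substantial share, of order 1 s⁻¹.

1. Multiply the old lifetime by 1.3 to 1.4 for planning, because carrying it over unchanged can leave excess triplets at each flash. This factor is poorly established across compounds and conditions.

2. Start below f = 1/[τ ln(1/r)], where r is the tolerable leftover fraction, so that accumulation does not distort the next measurement.

3. Remeasure in the deuterated sample, since this is what replaces the guess. Follow the echo for five or more expected lifetimes after the flash, spacing flashes accordingly.

4. Take τ from the late absorptive decay, because the early change reflects loss of spin polarization. This requires spin–lattice relaxation to be much faster than population decay.

5. Recalculate f, then try half that value. Matching lifetimes and signals per shot confirm adequate recovery.

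6. Record the matrix and its isotopic composition, because the lifetime depends on them.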